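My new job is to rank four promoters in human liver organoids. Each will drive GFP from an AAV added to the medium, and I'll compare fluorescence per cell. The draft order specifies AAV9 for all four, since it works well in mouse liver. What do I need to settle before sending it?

I can't rank promoters if hardly any cells are transduced, and success in mice doesn't guarantee success in culture. In human stem-cell-derived kidney organoids, AAV6 far outperforms AAV9 and AAV2, possibly through different receptor use. The gap remains in monolayers, so it isn't merely penetration. For liver, I need my own comparison: AAV6 and AAV9, one GFP cassette, equal doses and untransduced controls, read at 72 hours and about a week. I'll hold the order, then package all four promoters in AAV6 if it clearly labels more hepatocytes without harming them.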